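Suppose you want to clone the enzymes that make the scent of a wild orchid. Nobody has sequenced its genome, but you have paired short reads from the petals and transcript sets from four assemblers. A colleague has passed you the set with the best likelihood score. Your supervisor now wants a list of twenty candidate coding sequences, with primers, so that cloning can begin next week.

First, rank all four assemblies under both RSEM-EVAL and TransRate, using the same reads and length cutoff. That likelihood score, RSEM-EVAL, rewards completeness and, despite penalizing size, tolerates duplicates and false joins. Your primers could target transcripts that never existed. TransRate can nearly invert the order, but forgives fragments, so either alone largely dictates your answer. Count proteins spanned by single contigs, compare duplicated BUSCOs, and lean toward TransRate among sufficiently complete candidates. Then check your targets for chimeras. Not every lab sees this disagreement, so look for it in your data.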